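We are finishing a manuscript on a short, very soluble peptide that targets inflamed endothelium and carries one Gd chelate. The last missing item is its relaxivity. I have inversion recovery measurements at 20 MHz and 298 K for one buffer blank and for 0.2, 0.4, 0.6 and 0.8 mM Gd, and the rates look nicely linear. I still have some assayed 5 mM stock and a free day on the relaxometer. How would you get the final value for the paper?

Publishing that slope could credit your probe with more relaxivity than it has at micromolar levels. Even very soluble peptide conjugates can associate, which slows tumbling and raises r1, and a fourfold series can look linear regardless. A change of about twofold over two decades is possible, although the evidence is sparse and indirect.

Use your free day to measure 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd. Make several blanks and replicate the two lowest concentrations, because a slightly wrong blank can create a trend there.

Work out each sample's own relaxivity as [1/T1(sample) − 1/T1(buffer)]/c, with times in seconds and c in mM. Graph these values, with error bars, on a logarithmic concentration axis.

If they agree, publish the linear fit. If they rise, publish the curve, give a concentration with every value, and assign the dilute plateau to the unassociated probe. If no plateau appears, call the lowest reliable value a probable upper bound. State that the result applies to unbound probe in buffer.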